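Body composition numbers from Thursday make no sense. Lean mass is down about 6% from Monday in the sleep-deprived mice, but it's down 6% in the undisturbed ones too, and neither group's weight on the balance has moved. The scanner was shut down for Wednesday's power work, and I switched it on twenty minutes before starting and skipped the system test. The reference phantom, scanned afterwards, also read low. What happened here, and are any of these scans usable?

The scanner almost certainly hadn't warmed up. An equal drop in both groups, stable body weights and a low phantom all point to the instrument. If it's an NMR system such as an EchoMRI, the magnet needs many hours to reach a stable temperature, and the system test would probably have flagged this.

Monday's scans and the balance weights are fine, but I'd exclude Thursday's composition data, including fat. The error probably drifted during the session, so one phantom reading can't correct it. Even the group comparison is only exploratory, and only if you alternated groups.

- Leave the scanner on for 24 hours, or the manual's warm-up time, at a steady room temperature.
- Run the system test, then scan the phantom three times and again an hour later. Stable readings within its usual range support warm-up as the cause.
- If readings are stable but low, check the holder position and whether the shutdown reset any settings, then recalibrate. If it still fails or drifts, call service.
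- Once it passes, rescan the mice at Monday's time of day. Controls should be within about 2 to 3% of baseline.

If the deprived mice have since recovered, that time point will need repeating. Next time, scan the phantom before and after each session and alternate the groups.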